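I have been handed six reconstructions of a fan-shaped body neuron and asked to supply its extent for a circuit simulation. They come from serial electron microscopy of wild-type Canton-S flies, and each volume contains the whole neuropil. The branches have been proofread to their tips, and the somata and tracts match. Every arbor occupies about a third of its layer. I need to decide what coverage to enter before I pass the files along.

Neurons seen through one genetic driver all share whatever that driver does to their growth, so repetition can preserve an artificially short arbor. With such data I would check other types in the line and seek independent confirmation. These flies are wild type, though, and the cells were traced without any driver, so that cause is absent. The volumes are complete and the tips are proofread. I will divide each arbor's width by its layer's width, report the mean and spread, and enter about one third as the normal coverage.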